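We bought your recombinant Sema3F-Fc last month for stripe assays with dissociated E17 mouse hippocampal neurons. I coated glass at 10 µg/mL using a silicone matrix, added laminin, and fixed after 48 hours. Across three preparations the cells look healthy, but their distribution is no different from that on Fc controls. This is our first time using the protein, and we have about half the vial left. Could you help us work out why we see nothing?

The likeliest explanation is the readout. Sema3F repels hippocampal axons, but cell bodies tend to stay where they attach, so their distribution can look normal even with active protein. I would check these in order:

1. Rescore your existing coverslips for axons. Stain for Tau-1 and compare the fraction of axon length on Sema3F lanes with that on Fc lanes. In new cultures, allow 72 hours for longer axons.
2. Confirm that the protein stuck by staining with anti-Fc. If lanes are faint, precoat with poly-L-lysine or capture the protein on adsorbed anti-Fc.
3. Raise the dose, since 10 µg/mL may be too low against laminin. Compare 10, 25 and 50 µg/mL, keeping laminin at about 5 to 10 µg/mL.
4. Test activity before using much more of the vial. Add roughly 100 to 500 ng/mL to neurons for 30 minutes, then score growth cone collapse against Fc using phalloidin. Staining for neuropilin-2 will confirm that they carry the receptor.

Collapse without axon avoidance points to the coating, and hippocampal explants beside Sema3F-expressing cells are a good fallback. If neuropilin-2-positive axons do not collapse, send us the lot number and your reconstitution and storage details so we can investigate. Meanwhile, keep the remainder frozen in single-use aliquots.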